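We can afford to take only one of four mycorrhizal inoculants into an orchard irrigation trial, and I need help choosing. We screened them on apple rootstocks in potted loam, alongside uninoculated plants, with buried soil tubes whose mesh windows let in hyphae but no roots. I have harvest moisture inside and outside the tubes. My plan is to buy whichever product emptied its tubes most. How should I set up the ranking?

First establish how dry those tubes would get with neither fungus nor mesh. Mesh can interrupt flow in drying loam, so your winner might simply be best at bridging an obstacle that orchards lack.

Fill replicate rings, 5 cm deep, with fungus-free loam at pot density, laying mesh halfway up in half of them. Install tensiometers 1.25 cm above and below that level. From saturation, let the surface evaporate, logging continuously and weighing twice a day.

Use a retention curve to express each pot's outside moisture as an upper-sensor potential. Convert the accompanying lower readings into expected tube moistures with and without mesh, noting any beyond sensor range. Uninoculated tubes should agree with the mesh expectation.

Score each product as no-mesh expectation minus observed moisture. If no score exceeds zero after allowing for replicate error, distance, and drying speed, this screen identifies no winner.

The supporting evidence involves just one fungus and very few soils. Mesh can also obscure structural benefits, so test retention and conductivity in intact, mesh-free cores before rejecting products.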